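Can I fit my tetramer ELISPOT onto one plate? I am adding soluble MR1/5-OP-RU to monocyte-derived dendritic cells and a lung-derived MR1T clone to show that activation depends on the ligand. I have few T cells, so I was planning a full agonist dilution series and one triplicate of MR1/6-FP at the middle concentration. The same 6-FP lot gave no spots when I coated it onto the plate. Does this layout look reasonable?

High concentrations of MR1/6-FP can activate a clone in dendritic cell cultures even when the coated reagent does nothing. Your middle dose could miss that rise, leaving you claiming too much specificity at the top. Coating tests direct recognition, whereas dendritic cells take up the reagent and can reload its cargo onto their own MR1.

Use wider dilution steps if necessary, but give every agonist dose a matching 6-FP dose, with dendritic cells included. Start well below 0.1 pM, since the agonist's half-maximal response may lie at or below roughly 1 pM. Reserve wells containing both cell types and no tetramer, and plot both curves against that baseline. For later experiments, pick a concentration on the rising part of the agonist curve where 6-FP adds nothing.

If the control turns upward, report where. Then repeat it coated, without dendritic cells, and with anti-MR1 or isotype antibody at several doses. The cause is unresolved and the behavior is documented for just one clone, so only your own titration can locate your usable range.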